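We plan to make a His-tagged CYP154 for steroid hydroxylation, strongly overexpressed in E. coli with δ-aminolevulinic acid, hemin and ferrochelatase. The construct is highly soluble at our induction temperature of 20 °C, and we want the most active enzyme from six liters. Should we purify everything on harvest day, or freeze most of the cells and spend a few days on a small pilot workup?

Inclusion bodies are the usual fear on scaling up, but your construct's solubility makes them unlikely.

What remains untested is whether a well-fed culture finishes assembling an overproduced enzyme. A protein can be soluble and purify cleanly while lacking its cofactor. In the CYP152 family, about half can lack heme despite such supplements, and nobody knows why. For your P450 that is only a suspicion, but if it holds, a single immediate run would leave you with much idle protein.

Take the pilot, and use it to try what works for CYP152s: adding hemin before purification, which brings them to about 75% occupancy and half again as much holoenzyme. Split the clarified lysate. Purify one half directly, and give the other 0.02 mg hemin per mg total protein for 16 hours before spinning, Ni-NTA and desalting. Compare heme per protein and total steroid hydroxylation, since loosely stuck hemin can inflate the first. If both rise, treat the main batch that way.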